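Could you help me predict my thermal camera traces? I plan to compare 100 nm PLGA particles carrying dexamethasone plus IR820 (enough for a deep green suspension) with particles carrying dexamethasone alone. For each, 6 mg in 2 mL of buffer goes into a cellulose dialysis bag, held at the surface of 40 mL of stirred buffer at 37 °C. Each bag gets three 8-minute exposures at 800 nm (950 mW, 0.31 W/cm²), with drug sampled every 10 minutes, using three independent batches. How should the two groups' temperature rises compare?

Let's start with where the light goes. IR820 absorbs strongly near 800 nm, so a deep green suspension should capture much of the 950 mW and convert most of it to heat. Could the other materials heat enough to mimic that? Water absorbs roughly 2% per centimetre here, giving about 20 mW, or 9 J per exposure. Even perfectly insulated, our 2 mL would gain only about 1 °C. Dexamethasone and ordinary buffer salts are essentially transparent, while PLGA and wet cellulose mainly scatter. Background absorption would need to be tens of times larger to rival the dye, and our dye-free bags measure it anyway.

Next, the bath collects drug, but it also removes heat. If we absorb roughly 0.5–0.9 W and lose perhaps 0.1–0.3 W per degree through the bag, we get a rise of a few degrees, levelling off within minutes. The camera sees only the wet upper surface, which is both closest to the laser and cooled by evaporation. These effects change the height of the trace without erasing the contrast, provided we keep immersion and stirring constant and replace samples with warmed buffer.

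Finally, we could lose dye. IR820 can bleach, and warming hydrated PLGA towards its glass transition can speed leakage, after which dye may stick to the cellulose or cross it. However, a strongly absorbing suspension can lose a fair amount before its absorbed power falls much, so weaker later peaks are more plausible than a vanished response.

We should therefore see three clear heating and cooling cycles with IR820, roughly 2–8 °C above baseline depending on immersion and stirring, with later peaks similar or somewhat lower. The dexamethasone-only traces should stay nearly flat, rising well under 1 °C. We can reasonably attribute the difference to the dye.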